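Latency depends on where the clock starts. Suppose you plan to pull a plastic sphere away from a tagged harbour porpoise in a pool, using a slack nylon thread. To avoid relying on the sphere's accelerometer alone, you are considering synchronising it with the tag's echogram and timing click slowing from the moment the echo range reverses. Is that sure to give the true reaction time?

The range reverses only once the thread has tightened and the sphere has outpaced the porpoise. The accelerometer can fire about 100 ms earlier, so relying on it can double the measured latency. But no, the reversal is not sure to be right. The animal may miss the early motion, or may detect it, making your figure too short. Evidence on the gap is limited, so compare onset, first change in echo range or level, and reversal over 10–20 pulls. Report latency from all three.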